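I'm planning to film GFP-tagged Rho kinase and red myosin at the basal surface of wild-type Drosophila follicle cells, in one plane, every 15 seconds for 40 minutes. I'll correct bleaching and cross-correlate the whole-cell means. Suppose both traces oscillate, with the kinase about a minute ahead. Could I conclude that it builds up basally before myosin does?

Best answer: Averaging across a cell merges areas that could be changing in opposite directions, which can wipe out a local signal. For that to happen, the gain in one place has to be paid for by a loss inside the same mask. Myosin phosphatase is the example in this tissue. It moves within the basal surface toward myosin, so it looks constant cell-wide and oscillates in a small region on the patch.

Your protein, though, is Rho kinase, which is recruited from outside the imaged plane. The pool being depleted lies beyond your mask, so each pulse raises the mean, as it does for myosin. Whole-cell traces are adequate for this pair. Yes, you could draw that conclusion, and you can report the lead directly from your cross-correlation peak.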